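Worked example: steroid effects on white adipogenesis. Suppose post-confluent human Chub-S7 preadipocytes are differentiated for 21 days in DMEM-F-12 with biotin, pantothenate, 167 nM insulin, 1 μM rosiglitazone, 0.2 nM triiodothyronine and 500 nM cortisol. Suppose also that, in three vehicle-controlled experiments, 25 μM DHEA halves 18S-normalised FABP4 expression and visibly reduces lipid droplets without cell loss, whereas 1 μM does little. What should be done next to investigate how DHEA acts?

We have less FABP4 and less lipid with the cells still present, so two different readouts point to reduced differentiation. Could we simply be seeing toxicity? It would need to impair adipogenesis for three weeks without costing cells, which makes gross toxicity unlikely, though a metabolic effect remains a candidate mechanism.

Next we consider dose. Circulating unconjugated DHEA is in the nanomolar range, so 25 μM is pharmacological. That limits physiological claims and makes low-affinity targets, such as glucose-6-phosphate dehydrogenase, or conversion to active steroids worth testing. We might also suspect inhibition of 11β-HSD1, but we supply 500 nM cortisol directly, so blocking cortisone activation is unlikely to explain this result.

We can therefore accept the inhibition and pursue its mechanism. We first fill in doses between 1 and 25 μM and compare early with late exposure, following PPARG, CEBPA, FABP4 and quantified lipid. We then measure DHEA metabolites in the medium by LC-MS/MS and test whether androgen or oestrogen receptor blockade rescues differentiation, including antagonist-only wells. Alongside, we titrate cortisol and measure a glucocorticoid target such as FKBP5 to look for functional antagonism. If neither route explains the effect, we examine pentose phosphate flux and NADPH supply.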